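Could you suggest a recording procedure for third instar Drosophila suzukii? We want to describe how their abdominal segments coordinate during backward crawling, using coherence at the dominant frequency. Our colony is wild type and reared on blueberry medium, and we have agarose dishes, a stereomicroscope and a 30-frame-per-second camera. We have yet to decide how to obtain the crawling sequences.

That last decision matters most, because coherence needs several cycles in succession. If a movement normally comes in scarce, short snatches, waiting supplies few usable records, and a momentary stimulus need not keep it going. D. melanogaster larvae rarely string together more than two backward waves unprompted. I suspect yours are similar, which would leave you without a reliable frequency at which to calculate phase.

For third instar D. melanogaster, the solution is to tie one filament of dental floss around the thorax and leave it in place. This gives runs of 3–10 backward waves whose abdominal phase lags, on thin evidence, do not differ detectably from those of the isolated nervous system. Why it works is unknown, so test it on a small batch of D. suzukii first.

Slip a loose overhand loop over the head of a rinsed, blotted larva, stopping ahead of the first abdominal denticle band. Tighten to an indentation and trim the ends. Give it 30 seconds on 0.8% agarose, then film ventrally for 1–2 minutes. Adopt the method if you get straight bouts of three or more waves with significant coherence.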